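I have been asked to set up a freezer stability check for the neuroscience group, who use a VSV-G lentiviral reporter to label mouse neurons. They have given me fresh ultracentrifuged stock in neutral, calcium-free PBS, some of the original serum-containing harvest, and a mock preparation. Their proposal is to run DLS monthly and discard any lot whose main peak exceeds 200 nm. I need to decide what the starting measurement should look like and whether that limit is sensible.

The size that DLS reports for this vector depends on how much serum protein there is per virion. When serum is scarce, the particles cluster, so I should expect even fresh stock to peak around 400-500 nm. A limit based on single virions could reject usable lots before they ever reach the freezer.

I will establish the baseline first. I'll dilute stock and harvest in series and add serum up to 10%, counting what the harvest already contains and holding pH below 7.4. With attenuation and position fixed, I'll compare correlation curves against the mock and track large-peak intensity over free-virus intensity. A shift toward 60-100 nm as serum per virion rises would point to reversible clustering.

Serum's own scattering could fool me, so I also need the treated sample's signal to survive a 0.2 µm filter.

My expected sizes have only one laboratory behind them, and I cannot assume they describe frozen material. Each month I'll match serum, pH, calcium and standing time, and measure transduction before calling anything spoiled.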